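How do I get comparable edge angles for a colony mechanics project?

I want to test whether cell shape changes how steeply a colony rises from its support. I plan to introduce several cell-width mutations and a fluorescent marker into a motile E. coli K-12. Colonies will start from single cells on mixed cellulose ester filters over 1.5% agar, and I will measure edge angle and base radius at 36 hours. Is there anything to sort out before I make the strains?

Going straight ahead, you could credit cell width with an angle that really depends on which side of an uneven colony you measured, or miss a true effect in the scatter. Hard agar is no assurance of a regular outline. Single cells of at least one motile K-12 line form visibly asymmetric colonies by 24 hours on filters over 1.5% agar. That asymmetry requires flagella, and the line's flagellin knockout, ΔfliC, is highly symmetric.

**Design the whole set around ΔfliC.** The marker and every width mutation go into that parent, and the marked parent is your control. You sacrifice swimming and one part of the matrix, so your mechanical conclusions will describe colonies without flagellar filaments. If the filaments' contribution were something you wanted to measure, you would retain them and accommodate irregular shapes.

**Make sure each colony has one founder.** A workable method is to hold an M9 culture in exponential growth below OD600 0.6 and filter a small, suitably diluted sample onto a 5 mm PVDF disc with 0.45 µm pores. Check microscopically that the cells are separate. Incubate at 37 °C in a 35 mm dish containing 8 mL of M9 with 5 g/L glucose and 1.5% agar. With this recipe, the knockout mentioned above remains reproducible out to 72 hours, well enough to distinguish its curvature from that of metabolic mutants.

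**Try your own materials before building the set.** Your line on cellulose ester may not follow that pattern. Grow about 20 colonies of the motile stock on the filters and medium you will really use, and compare roundness and size at 24 and 36 hours. If they are round and closely matched, you can omit the knockout. If they are irregular, grow an otherwise identical ΔfliC strain at the same time. Once it proves rounder and less variable, put your marker and width mutations into it.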